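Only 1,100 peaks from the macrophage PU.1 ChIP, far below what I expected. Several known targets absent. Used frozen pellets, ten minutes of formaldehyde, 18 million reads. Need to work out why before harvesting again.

My best bet is weak immunoprecipitation, since PU.1 normally gives tens of thousands of peaks in macrophages. Ten minutes of 1% formaldehyde is standard, and 18 million reads should suffice if most are usable.

Check your existing data first. Flat tracks at CSF1R and SPI1, with under 1% of reads in peaks, indicate poor enrichment. Duplication above about 50% suggests too little recovered DNA. If the missing targets show clear pileups, check the genome build and input, then rerun MACS2 at q = 0.05.

The antibody is the first suspect, so try a ChIP-seq validated one at 2 to 5 µg per 5 to 10 million cells. Next is shearing. Run decrosslinked input on a gel, aiming for 200 to 500 bp. Isolate nuclei and sonicate longer if fragments are large, or ease off if they are tiny. Freezing matters mainly if you froze before fixing, which can lose binding. In that case, fix on the dish with fresh formaldehyde, quench, then freeze.

Before harvesting, test leftover chromatin by qPCR with both antibodies and H3K4me3. If only H3K4me3 works, suspect the PU.1 antibodies or epitope damage, and if everything fails, suspect the chromatin, beads or washes. Sequence once known targets reach tenfold over a negative region. If enrichment stays low, CUT&RUN on 100,000 to 500,000 fresh cells is a good fallback.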